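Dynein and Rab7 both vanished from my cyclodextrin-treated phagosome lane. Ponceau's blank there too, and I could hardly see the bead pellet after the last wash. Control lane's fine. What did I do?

You most likely lost the beads during the washes. A tiny pellet and blank Ponceau point to missing material, since cyclodextrin stripping alone should leave plenty of protein. Latex phagosomes are barely denser than buffer, so they pellet loosely, smear up the tube or float in leftover sucrose.

- Check any saved supernatants for cloudiness or beads under a microscope, and respin them.
- Dilute residual sucrose and cyclodextrin at least fivefold, then spin at about 15,000 g for 10 minutes in low-binding tubes.
- Wash only once, pipetting off the supernatant and leaving 20 to 30 µl behind.
- Match bead numbers by OD600 before adding sample buffer.

If beads are recovered but protein is still missing, suspect membrane damage and reduce the cyclodextrin dose or time.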